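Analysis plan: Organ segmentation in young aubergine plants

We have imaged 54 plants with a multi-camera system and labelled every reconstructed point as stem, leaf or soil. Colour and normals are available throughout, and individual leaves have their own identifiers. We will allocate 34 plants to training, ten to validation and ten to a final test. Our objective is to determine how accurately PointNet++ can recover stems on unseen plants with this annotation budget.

We will search coordinate jitter from zero to well past the level at which organs lose their shape. Restricting it to reconstruction error could forfeit something like 15 points of stem F1. The likely, though unverified, reason is that only large displacements prevent a network from memorising a small training set's positions.

**Preparation.** Plants will be scaled to unit height and normals calculated from the clean geometry. Each time a training cloud is read, every coordinate will receive an independent draw from N(0, σ²), with clipping disabled. Colours, normals and labels will retain their values. Validation and test clouds will receive no noise.

**Search.** We will train several seeds at each of σ = 0, 0.02, 0.04, 0.08 and 0.12, adding larger values if validation performance is still improving. No candidate will be excluded on appearance.

**Selection.** We will take a value inside the plateau of mean validation stem F1, since averaging over classes can obscure stem improvements. Differences of 0.02 to 0.03 will count as ties. We will also verify that validation loss no longer rises during training.

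**Further augmentation.** We will evaluate fresh point subsampling every batch and whole-plant rotation about the vertical. Shifts, tilts and rescaling have lower priority because we expect little from them. We will also try rotating each leaf by up to 135° about the vertical through its base, and exchanging about half the leaves between training plants of one cultivar. Replacements will match the original leaf's order on the stem, base and direction. Anything involving resampling, including cropping, will be compared with resampling alone.

**Confirmation and limits.** The final configuration will be scored once on the test plants. Evidence for these choices is thin, and benefits may shrink with combined methods, early stopping or additional data. Any variant using only coordinates, or normals recalculated after jittering, will get its own search including small values, because heavy noise could harm it.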